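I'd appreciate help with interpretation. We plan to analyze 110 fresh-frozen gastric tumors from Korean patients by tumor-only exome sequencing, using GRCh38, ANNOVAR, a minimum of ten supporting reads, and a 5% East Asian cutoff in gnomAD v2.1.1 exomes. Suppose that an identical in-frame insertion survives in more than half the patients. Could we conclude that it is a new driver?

Reviewers often blame surprising calls on formalin, which your frozen samples have never met. The real difficulty is that your claim of novelty would rest on an unsuccessful search of one collection. A search can fail because the thing is scarce or because the collection never captured it, and sheer size doesn't exclude the second explanation.

A common Korean polymorphism missing from your annotation would give precisely the result you describe. That does happen with this release on GRCh38, probably through some mixture of liftover loss and differences in indel calling, coverage and quality control. You could conclude only that the call is frequent in your samples.

The release matters even for coding variants at 5%: expect v4.0 exomes to remove something like a quarter more. Normalize your calls, keep missing frequencies separate from zeros, and remove anything above the cutoff in current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. Don't use the national panel alone, as it may catch less than half. If the insertion persists, consult a second Korean resource, and flag it as possibly germline if most carriers have allele fractions of 40–60%. Call it somatic only after showing that carriers' normal tissue lacks it.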